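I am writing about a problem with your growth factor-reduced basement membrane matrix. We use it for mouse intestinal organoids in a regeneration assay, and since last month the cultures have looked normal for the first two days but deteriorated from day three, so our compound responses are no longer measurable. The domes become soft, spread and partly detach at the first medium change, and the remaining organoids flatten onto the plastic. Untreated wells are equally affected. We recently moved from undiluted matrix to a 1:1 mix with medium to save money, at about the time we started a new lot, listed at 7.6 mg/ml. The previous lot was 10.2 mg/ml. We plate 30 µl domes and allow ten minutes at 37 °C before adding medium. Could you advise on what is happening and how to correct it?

The matrix is most likely too dilute to hold a dome. Mixing the new lot 1:1 gives 3.8 mg/ml, compared with your original 10.2, which is close to the gelling limit.

1. Use this lot undiluted, keeping it on ice and removing residual medium from the pellet.
2. Plate on prewarmed plates and allow 20 minutes at 37 °C.
3. Add warm medium gently down the wall, as cold medium softens domes.
4. Compare undiluted, 75% and 50% matrix through day five, using healthy organoids and including the old lot if available.

To save money, try 15 to 20 µl domes instead. If undiluted domes also fail, please send us the lot number and storage history so we can investigate, and request a lot nearer 10 mg/ml.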